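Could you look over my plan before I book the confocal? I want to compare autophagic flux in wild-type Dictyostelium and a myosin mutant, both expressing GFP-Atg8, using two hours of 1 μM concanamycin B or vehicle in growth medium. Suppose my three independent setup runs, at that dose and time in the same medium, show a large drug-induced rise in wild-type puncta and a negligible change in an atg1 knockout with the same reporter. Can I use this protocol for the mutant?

Yes. Two hours of 1 μM concanamycin B can mildly change GFP-Atg8 puncta in Dictyostelium atg1 knockouts, which cannot make autophagosomes. That matters when the change is appreciable beside the wild-type effect, and it is why timing should be piloted in both strains.

Your setup runs supply that check. They match the reporter, dose, time and conditions, they are independently repeated, and the knockout barely responds. The accumulation you want to interpret therefore depends on autophagy.

Keep the two hours, subtract vehicle counts from inhibitor counts for each strain, and compare the mutant with wild type.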